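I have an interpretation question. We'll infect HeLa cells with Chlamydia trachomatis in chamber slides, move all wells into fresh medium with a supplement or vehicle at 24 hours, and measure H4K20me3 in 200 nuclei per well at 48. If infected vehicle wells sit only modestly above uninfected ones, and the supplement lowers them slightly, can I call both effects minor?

Both judgements would depend on a control that has received something substantial. When that something works in the treatment's direction, the remaining gap looks deceptively small. Immunologists see this when high doses of a control DNA strand inhibit cytokine release, making a real receptor blocker appear weak.

For you, it's the feed. Your comparison is fair for refed cells, but you could dismiss a supplement that had little left to correct.

Changing medium at 24 hours itself partly suppresses hypermethylation at 48, possibly by replenishing demethylase cofactors. Include untouched infected wells to see the full phenotype. Deliver supplement or vehicle in about 100 µL of each well's own medium, and check that vehicle matches untouched before judging either effect.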